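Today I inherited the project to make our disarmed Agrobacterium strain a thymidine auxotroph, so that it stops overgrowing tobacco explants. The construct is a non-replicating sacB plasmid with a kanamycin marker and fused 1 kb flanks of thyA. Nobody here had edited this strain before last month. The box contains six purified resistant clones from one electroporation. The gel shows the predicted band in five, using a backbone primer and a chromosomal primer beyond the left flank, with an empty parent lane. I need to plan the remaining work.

My first concern with an unfamiliar strain is whether the donor ever gets into the chromosome. Some strains give no first crossover, and native kanamycin resistance can disguise that. In such a case sucrose screening would be futile, and I would rebuild on a replicating backbone with separate colors inside and outside the arms.

This gel answers the concern. That primer pair amplifies only where vector adjoins the target locus, and one electroporation supplied five such clones. Rebuilding would cost time and leave an FRT scar for no benefit, so I will finish the ordinary exchange.

I will grow three positive clones overnight without kanamycin, then plate dilutions on 10% sucrose. Every medium gets thymidine from now on, or I will lose the very mutants I want. I will patch survivors to find kanamycin-sensitive ones and amplify with primers outside both flanks, since the second crossover can also restore wild type. Finally, I will sequence clones with the short product and check that they need thymidine and still deliver a reporter.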